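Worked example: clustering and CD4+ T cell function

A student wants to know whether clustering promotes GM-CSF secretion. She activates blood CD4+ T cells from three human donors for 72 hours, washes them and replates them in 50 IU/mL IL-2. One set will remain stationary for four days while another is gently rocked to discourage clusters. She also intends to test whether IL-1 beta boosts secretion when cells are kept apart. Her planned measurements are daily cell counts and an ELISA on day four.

Activated CD4+ T cells can carry less surface CD25 and ICAM-1 after gentle agitation than after stationary culture, even when IL-2 is supplied. Because GM-CSF secretion also depends on activation, a lower ELISA value could reflect less activated cells. Cell counts cannot exclude this possibility. The student should anticipate a lower baseline and measure it as follows.

First, she distributes each donor's activated pool into identical plates at one volume and density. Any wider well adopted for rocking needs a stationary counterpart, as geometry affects contact in its own right.

Second, she includes wells with and without IL-1 beta in both sets. Agitated cells can still increase the two markers, but judging that increase requires an agitated control.

Third, she stains for both proteins at replating, at 48 hours and on day four. She records intensity for the entire live, single-cell population in addition to the percentage positive, which can stay high as expression fades.

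Fourth, she quantifies the baseline shift in untreated wells for every donor and marker:

d = log2(rocked intensity / stationary intensity)

Negative values are predicted, with -1 denoting a halving. No typical magnitude is known, so illustrations of the expected gap should be labeled schematic. The mean and scatter from her first donors guide how many more she needs.

Fifth, she finds log2(treated / untreated) separately in the two sets and compares them donor by donor.

Finally, she establishes that rocked cultures are less clustered and equally viable. If their markers have declined, she reports the GM-CSF difference as a composite of agitation, contact and activation state. Blocking LFA-1 in stationary wells then lets her restrict contact without motion.

This prediction has a narrow basis, and the decline may be smaller once plate formats match. Findings are also mixed among laboratories, so readers should confirm it in their own cultures.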